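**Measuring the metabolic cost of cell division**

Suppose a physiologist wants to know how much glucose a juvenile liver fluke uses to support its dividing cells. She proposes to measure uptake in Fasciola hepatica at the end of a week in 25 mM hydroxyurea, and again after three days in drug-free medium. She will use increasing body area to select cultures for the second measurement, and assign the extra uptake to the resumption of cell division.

Her second sample will consist of growing worms whose proliferation is still depressed. Three days after this exposure, juveniles have enlarged appreciably, yet EdU marks few nuclei. Extra glucose uptake therefore cannot simply be assigned to renewed division.

Recovery must be measured directly, using a 24-hour EdU pulse and the presumed neoblast markers *nanos* and *ago-2*. She should test at the end of exposure and three and seven days later, against untreated worms of equal age. Only cultures in which both labelling and markers return should be treated as proliferating again.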